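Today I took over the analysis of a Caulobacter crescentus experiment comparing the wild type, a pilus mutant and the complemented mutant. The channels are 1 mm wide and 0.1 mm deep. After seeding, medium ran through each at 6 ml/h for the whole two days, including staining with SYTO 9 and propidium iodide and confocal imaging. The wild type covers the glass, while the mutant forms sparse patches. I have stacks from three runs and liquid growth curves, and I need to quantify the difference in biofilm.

Sparse patches make me ask whether the cells are really attached. That becomes a problem when growth flow gives a wall shear stress of around a millipascal, which can leave settled cells in place and flatter a poorly adhering mutant. Such channels need a faster flush before imaging.

These channels are very shallow, though. Shear is approximately 6μQ/(wh²). With a viscosity of 0.001 Pa·s, a flow of 1.7 × 10⁻⁹ m³/s, a width of 0.001 m and a depth of 0.0001 m, I get about 1 Pa. That is a thousand times higher, and it continued during imaging. Cells simply resting on the glass would have been carried away, so I can analyse the stacks as they are, with no added flush.

1. I will check that acquisition settings and field positions were consistent, using fields away from the inlet and side walls.
2. I will apply one thresholding rule to all three strains, with the file names masked.
3. I will calculate biomass as the volume stained by either dye divided by the field area, and also record surface coverage.
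4. I will calculate the propidium iodide-positive fraction and note any unusual filaments, since attached cells can still be damaged.
5. I will average fields within each channel and channels within each run, then report the mutant to wild-type ratio with its uncertainty across the three runs.
6. I will use the growth curves to check for a general growth defect, and see whether complementation restores coverage.

If the patches are mostly viable and those controls hold, I will call this reduced biofilm formation. I will state the shear stress alongside the result, because the comparison applies to these flow conditions.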